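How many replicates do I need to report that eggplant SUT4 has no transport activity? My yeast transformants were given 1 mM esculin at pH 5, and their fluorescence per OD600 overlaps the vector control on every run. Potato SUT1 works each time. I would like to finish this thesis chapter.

Uptake depends on substrate concentration relative to Km, so a functional low-affinity SUT4 can read as background at 1 mM on every repeat. Keep pH 5 and raise esculin to 8 mM, including for the vector. A specific signal should fall partway with 20 mM sucrose and much less with glucose or sorbitol. Experience differs among labs, and 8 mM is only a tentative value from potato SUT4, so check a 1 to 8 mM series. Claim inactivity only after also trying radiolabelled sucrose.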